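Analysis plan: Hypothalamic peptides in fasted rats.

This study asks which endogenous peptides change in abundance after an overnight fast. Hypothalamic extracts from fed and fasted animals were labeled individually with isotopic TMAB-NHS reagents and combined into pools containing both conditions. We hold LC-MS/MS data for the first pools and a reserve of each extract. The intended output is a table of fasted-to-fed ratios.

Ratios will be reported only for peptides with no Tyr, His or Cys. Impurities in individual tag preparations can iodinate the first two residues and cyanylate the third, creating channel differences that a direct comparison would attribute to fasting. Global normalization cannot remove such selective losses.

We will add monoiodination (+125.897 Da), diiodination (+251.793 Da) and cyanylation (+24.995 Da) to our usual search, then verify tag counts, charges and fragments. Exclusion will depend on sequence alone. It will cover unmodified forms, since these lose signal whether or not their side products are found. Fasted intensity will be divided by fed intensity for the remaining peptides, and tags will be reversed in subsequent pools to confirm that changes follow feeding status.

Because our batches may or may not be affected, identical aliquots of one extract will receive every tag, and we will compare ratio scatter for excluded and retained sequences. Reinstatement will require equal channels and negligible side products. Otherwise, excluded peptides, including the Tyr-containing enkephalins, will be listed as unassessed and measured label-free where needed.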